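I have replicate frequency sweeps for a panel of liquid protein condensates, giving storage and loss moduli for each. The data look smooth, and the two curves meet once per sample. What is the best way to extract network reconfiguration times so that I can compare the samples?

Fit each sample's moduli jointly to two Maxwell modes, G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], sharing nonnegative viscosities ηᵢ and times τᵢ, with ω in rad/s. Compare samples by the slower time, with bootstrapped errors, provided its reciprocal lies within your sweep. Use one mode if it fits equally well.

Avoid simply inverting the frequency where the curves meet. Once the fast mode's viscosity tops roughly a quarter of the slow mode's, that number leans toward conformational motion. It can be severalfold to over tenfold too short, scrambling your comparison.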